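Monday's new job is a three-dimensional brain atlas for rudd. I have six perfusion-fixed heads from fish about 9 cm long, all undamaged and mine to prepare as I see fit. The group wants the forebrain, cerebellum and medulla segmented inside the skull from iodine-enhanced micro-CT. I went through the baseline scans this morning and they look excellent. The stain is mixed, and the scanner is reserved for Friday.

I'm tempted to start soaking, but those baselines can't show what iodine will do to the lenses. They'll turn dense enough to harden the beam and may falsely darken the forebrain. So both come out today. I'll slit each cornea at its edge, release the lens and coax it out, keeping the eye cup where it is.

The skulls need no opening, since daily solution changes should get stain into brains this small by about Friday. I have no firm figure for the artefact, so I'll still look for streaks behind the eyes.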